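Early differences often disappear as a system catches up. T cells with a weak receptor, for example, display an activation marker more slowly than those with a strong one. Because the marker levels off, the two can look identical overnight, despite a clear gap at four hours.

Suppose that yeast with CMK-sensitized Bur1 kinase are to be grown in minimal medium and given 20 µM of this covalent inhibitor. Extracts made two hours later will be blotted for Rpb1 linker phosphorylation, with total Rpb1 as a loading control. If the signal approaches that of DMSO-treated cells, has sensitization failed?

A solitary late sample cannot distinguish no response from a finished one. The treated yeast, like the lagging T cells, may have drawn level with their comparison. Bur1 substrates can regain some phosphorylation by 60–90 minutes, probably because kinase synthesis continues while free CMK declines. A useful strain could thus be rejected.

The result would be inconclusive. Blot before treatment and at 15 minutes, when inhibition should be clear. As this recovery is not seen in every laboratory, add samples through 90 minutes to check. Test growth separately by spotting dilute cells on 10 µM CMK agar, with parental and DMSO controls, since inhibition there can persist for days. If a two-hour liquid treatment is essential, try redosing every 20–30 minutes and confirm by blot that phosphorylation stays low.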